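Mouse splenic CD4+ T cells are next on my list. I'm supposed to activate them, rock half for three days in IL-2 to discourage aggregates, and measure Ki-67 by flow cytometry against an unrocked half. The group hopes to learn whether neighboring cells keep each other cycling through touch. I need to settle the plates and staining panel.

CD25 and ICAM-1 belong in my panel. In activated human CD4+ cells, both can decline with rocking despite added IL-2, possibly in part from changing plates. That varies between labs, so I'll measure what our mouse cells do.

Each spleen's activated cells will go into identical rocked and unrocked plates, with volume, density and feeding matched. I'll compare each marker's brightness across all live cells, mouse by mouse. If neither changes, my Ki-67 comparison stands. If either does, I'll name agitation and cell state beside contact as possible causes.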